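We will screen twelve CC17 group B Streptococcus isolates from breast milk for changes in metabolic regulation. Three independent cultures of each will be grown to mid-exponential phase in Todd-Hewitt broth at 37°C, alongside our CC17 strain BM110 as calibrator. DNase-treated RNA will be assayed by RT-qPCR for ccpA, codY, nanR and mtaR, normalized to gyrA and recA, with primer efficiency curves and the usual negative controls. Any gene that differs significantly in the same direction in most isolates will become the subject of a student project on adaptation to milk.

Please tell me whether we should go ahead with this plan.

The measurements look sound, but the rule for choosing a gene worries me. All twelve isolates are compared with the same single strain. If BM110 happens to express one regulator unusually strongly, through its own ancestry or laboratory passage, most of the milk isolates will appear to have turned that gene down. That is exactly the pattern you intend to treat as a discovery. I cannot say whether BM110 is unusual at these loci, but one peculiar reference explains such a result at least as simply as a shared adaptation does.

Matching the clonal complex reduces background variation without excluding a strain-specific regulatory mutation. Triplicate cultures do not help here either, because they would only establish the peculiarity more confidently. The risk is that a student spends months studying BM110's history under the heading of adaptation to milk.

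The technical objections carry less weight. Harvesting at mid-exponential phase limits growth-stage effects, DNase and negative controls address genomic DNA, and two reference genes with efficiency curves are reasonable for a screen. Primer mismatches should be rare among such close relatives. Todd-Hewitt broth could conceal differences that appear only in milk, and CcpA and CodY can change activity without changing transcript abundance. Those limits mainly weaken a negative result, however, and would not manufacture a consistent positive one.

I would go ahead only after widening the comparison. Add about six unrelated, low-passage CC17 isolates from other sources, preferably vaginal or rectal carriage in a similar place and period, and process them in the same batches. BM110 can remain the calibrator for calculating relative expression, but select genes by comparing the milk and non-milk groups, with each isolate counted as one observation. A gene that separates those groups is a reasonable student project, whereas one that separates BM110 from everything else should be set aside.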